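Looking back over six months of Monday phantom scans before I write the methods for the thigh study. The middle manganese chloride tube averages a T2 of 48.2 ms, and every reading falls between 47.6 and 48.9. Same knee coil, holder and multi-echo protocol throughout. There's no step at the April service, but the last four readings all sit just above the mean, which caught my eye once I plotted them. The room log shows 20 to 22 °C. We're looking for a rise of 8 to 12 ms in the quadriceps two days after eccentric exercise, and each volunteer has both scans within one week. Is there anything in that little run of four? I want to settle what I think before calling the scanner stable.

No, that run is unremarkable, and I'd call the scanner stable. The last four readings will land on the same side of the mean about one time in eight by chance, and a run of four somewhere in 26 scans is expected. Control chart rules usually require eight or nine. Slight warming could also nudge T2 upwards, but your entire six-month range is only 1.3 ms, against an effect of 8 to 12 ms.

Carry on with the Monday scans as they are. For the methods, you could write: "Weekly measurements of a manganese chloride phantom over six months, using the same coil and protocol at 20 to 22 °C, gave a mean T2 of 48.2 ms (range 47.6 to 48.9 ms)."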